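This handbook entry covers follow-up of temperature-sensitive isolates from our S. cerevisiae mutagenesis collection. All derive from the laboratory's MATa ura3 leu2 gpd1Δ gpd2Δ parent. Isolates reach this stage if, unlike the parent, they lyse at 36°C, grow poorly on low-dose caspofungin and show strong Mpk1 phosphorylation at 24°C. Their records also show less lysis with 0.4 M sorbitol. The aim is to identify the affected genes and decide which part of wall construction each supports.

Handle these isolates as ordinary wall mutant candidates. The same symptoms can come from excess turgor in strains that accumulate glycerol, but this parent lacks both genes for the first step of glycerol synthesis. That cause is excluded, so the standard workflow applies.

1. Backcross each isolate to an isogenic partner carrying both deletions, and dissect tetrads. A 2:2 pattern indicates a single locus, and the matched partner keeps the background constant.

2. Identify the mutation by sequencing and restore the wild-type gene on a centromeric plasmid. Rescue shows that this gene accounts for the phenotype, which matters because mutagenized cells carry unrelated changes.

3. Follow A600 relative to its starting value for washed log-phase cells in water with 150 µg/ml Zymolyase 20T. Include the parent and enzyme-free tubes, since water alone can burst fragile cells. Rapid clearing supports a wall defect, although remodeling makes some wall mutants resistant.

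4. Quantify glucan, mannan and chitin against the parent. Digestibility alone cannot tell you which polymer has changed, and composition guides the choice of pathway to examine.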